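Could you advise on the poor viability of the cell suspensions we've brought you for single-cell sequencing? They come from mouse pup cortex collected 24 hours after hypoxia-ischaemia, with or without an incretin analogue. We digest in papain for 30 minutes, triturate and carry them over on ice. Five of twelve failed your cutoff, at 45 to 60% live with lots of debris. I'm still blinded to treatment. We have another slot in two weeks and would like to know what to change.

Our best bet is that fragile, injured tissue is being damaged further during dissociation, so we'd triturate more gently and add a cleanup step. Cortex at 24 hours also contains many cells that are already dying, and the five failures may simply have had the largest lesions. Time spent waiting is the third possibility.

To separate these, compare the failures with processing order, operator and any notes on pallor or swelling. Then do a practice run with the two hemispheres processed separately. If only the injured side is poor, the lesion is responsible, while two poor sides point to handling, and worse late samples point to delay. Have a colleague check whether failures cluster by treatment while you stay blinded, since losing the worst injured samples could hide a drug effect.

For the prep, dissect in ice-cold medium, mince finely, and use freshly activated papain at about 20 U/mL with DNase I at about 100 U/mL. Try 15 to 20 minutes at 37°C alongside your usual 30, keeping the shorter time only if the tissue falls apart easily. Stop with ovomucoid and triturate about ten times with a wide, fire-polished pipette, avoiding bubbles. Let the pieces settle and collect the freed cells before triturating the rest.

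Pass the cells through a 40 µm strainer and spin through an ovomucoid and albumin cushion or a debris removal gradient. Wash at 200 to 300 g for five minutes and resuspend in PBS with 0.04% BSA. Treat every sample alike, work in balanced batches of about four, and get them to us within 30 minutes. Count with acridine orange and propidium iodide, because debris confuses trypan blue.

Bring us the practice samples this week, aiming for over 80% live. If the injured side still falls short, switch the whole study to nuclei from snap-frozen cortex. The exception is if microglial activation is your main question, where sorting live cells will serve you better.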